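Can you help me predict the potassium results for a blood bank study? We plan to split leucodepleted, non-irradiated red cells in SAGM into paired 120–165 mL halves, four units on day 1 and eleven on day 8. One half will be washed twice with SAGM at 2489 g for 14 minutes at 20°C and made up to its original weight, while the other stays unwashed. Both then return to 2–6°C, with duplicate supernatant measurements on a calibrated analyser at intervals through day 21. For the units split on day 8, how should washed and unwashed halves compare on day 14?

A potassium budget is the easiest way in, using rough figures throughout. A 140 mL half at 60% haematocrit has about 85 mL of cells and 55 mL of supernatant. The cells hold around 8 mmol of potassium. In the cold their sodium pump barely works, so supernatant potassium rises by about 1–1.5 mmol/L per day, reaching 10–15 mmol/L by day 8. That is only about 0.7 mmol outside the cells.

Two washes should remove around 90% of it, leaving 1–2 mmol/L. Making up to the original weight restores approximately the same supernatant volume, provided cell losses are small. Over the next six days both halves should leak another 0.3–0.5 mmol, adding about 6–9 mmol/L. The cells' reserve is nowhere near exhausted, and fresh SAGM supplies plenty of glucose.

Could the spins damage the cells enough to erase the benefit? Lysing 1% releases about 0.08 mmol, or 1.5 mmol/L. Closing a gap of around 10 mmol/L would therefore take roughly 7% extra haemolysis, whereas a few tenths of a percent is more realistic for these young, non-irradiated cells. Washing might raise free haemoglobin measurably while barely moving potassium.

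The washed cells could also leak faster without bursting, since they've been handled and face a slightly steeper gradient. But removing about 10 mmol/L outside changes an 80 mmol/L gradient only modestly, and they would need to leak more than twice as fast for all six days to catch up. A brief spell at 20°C is unlikely to cause that.

On day 14, expect the washed halves to remain clearly lower, at roughly 8–12 mmol/L against 17–24 mmol/L unwashed. That is about half the concentration, with most of the absolute gap created on day 8 still present and both curves rising roughly in parallel.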